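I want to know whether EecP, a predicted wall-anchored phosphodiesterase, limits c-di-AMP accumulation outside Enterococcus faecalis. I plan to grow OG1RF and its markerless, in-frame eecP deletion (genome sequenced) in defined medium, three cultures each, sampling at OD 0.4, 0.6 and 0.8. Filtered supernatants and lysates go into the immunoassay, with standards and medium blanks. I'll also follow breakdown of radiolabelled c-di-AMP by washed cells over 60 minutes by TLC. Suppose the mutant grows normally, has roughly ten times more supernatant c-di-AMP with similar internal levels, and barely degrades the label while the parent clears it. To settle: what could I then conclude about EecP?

The obvious reading is that EecP limits extracellular c-di-AMP by breaking it down. The two assays support this in different ways. The immunoassay shows that the nucleotide accumulates outside the mutant, while normal growth and similar internal levels argue against overproduction or extensive lysis. The TLC assay supplies the same labelled substrate to both strains, so it tests breakdown independently of how much each strain makes or exports. The mutant has lost nearly all of that activity.

What could undo the attribution is a polar effect. If the deletion silenced a neighbouring gene, and that gene were the one needed for degradation, I would see the same results and credit the wrong protein. Polarity usually comes from an inserted cassette carrying a promoter or terminator, or from a frameshift that stops translation early and interferes with downstream expression. This deletion is markerless and in frame, so it introduces neither. Sequencing also lets me confirm the junction and exclude a secondary mutation.

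An in-frame deletion can occasionally remove an internal promoter or a neighbour's ribosome-binding site. For that to mislead me, though, such an element would have to lie in the deleted segment, the affected neighbour would have to control nearly all extracellular c-di-AMP breakdown, and the predicted wall-anchored phosphodiesterase I actually removed would have to contribute little. Nothing here suggests that chain of coincidences, and the lost activity is exactly what EecP's predicted function and location would lead me to expect. Complementation would be a conventional confirmation, but I would expect it to restore the parental behaviour.

The straightforward reading holds. I could conclude that EecP is required for most of the extracellular c-di-AMP degradation by OG1RF cells under these conditions, very probably as the surface enzyme itself, and that it keeps supernatant levels roughly tenfold lower than they would otherwise be, with little effect on the internal pool.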